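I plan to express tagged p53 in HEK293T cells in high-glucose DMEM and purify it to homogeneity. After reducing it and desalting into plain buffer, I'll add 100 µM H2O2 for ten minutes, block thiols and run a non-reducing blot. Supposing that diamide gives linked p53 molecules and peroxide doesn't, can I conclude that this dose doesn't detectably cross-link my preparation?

**Best answer.** Yes. A uniform test after a particular growth regime does invite caution, since cells retain the effects of earlier handling. Yeast given a sugar-free wash, for instance, respond less to azide afterwards. And intact HEK293T cells show hardly any peroxide-induced p53 complexes unless they are grown and treated in low glucose, probably because glucose fuels disulfide removal.

But that requires the cell's machinery to be present when the peroxide arrives. Your protein will be pure and freshly reduced, with the reductant removed. No metabolism, NADPH or thioredoxin comes with it.

Keep your usual high-glucose medium for expression. Run untreated, peroxide and diamide samples with and without reductant, as you would for any such blot. If only diamide gives reducible bands, report no detectable cross-linking of purified p53 at that peroxide dose and time.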